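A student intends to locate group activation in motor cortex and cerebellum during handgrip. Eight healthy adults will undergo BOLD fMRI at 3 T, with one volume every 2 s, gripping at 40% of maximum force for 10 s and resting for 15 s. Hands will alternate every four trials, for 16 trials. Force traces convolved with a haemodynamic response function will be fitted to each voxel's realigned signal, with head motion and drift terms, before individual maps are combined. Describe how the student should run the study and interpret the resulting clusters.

The design gives 400 s of data, about 200 volumes, with eight grips per hand. Its 25 s cycle suits the haemodynamic response and is well separated from slow drift.

One concern is that participants may change their breathing while gripping, altering carbon dioxide in time with the task. As a rough estimate, a shift of 1 to 2 mmHg changes grey matter BOLD by a few tenths of a percent, whereas gripping produces around 1 to 3% in the cortical hand area and somewhat less in cerebellum. Rivalling that would require substantial, consistent breath-holding, which is unlikely during brief, moderate grips. Carbon dioxide effects are also widespread and bilateral, so they cannot readily mimic peaks that switch sides with the hand. They could alter cluster margins and amplitudes, but should not move the main peaks.

Task-linked head movement could add edge artefacts, although padding, forearm support and the motion terms should keep these modest.

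The student should proceed as planned, covering the whole cerebellum, calibrating force for each hand, providing force feedback and rehearsing gripping with normal breathing. Each hand should have its own regressor, with normalised individual contrasts entering a corrected group analysis. Clusters are expected in contralateral sensorimotor cortex and ipsilateral anterior cerebellum, often with supplementary motor area and cerebellar lobule VIII. These can be read as grip-related activation, supported by their reversal in the left-versus-right contrast. Weak, diffuse bilateral signal deserves less weight, and eight participants may miss smaller activations.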